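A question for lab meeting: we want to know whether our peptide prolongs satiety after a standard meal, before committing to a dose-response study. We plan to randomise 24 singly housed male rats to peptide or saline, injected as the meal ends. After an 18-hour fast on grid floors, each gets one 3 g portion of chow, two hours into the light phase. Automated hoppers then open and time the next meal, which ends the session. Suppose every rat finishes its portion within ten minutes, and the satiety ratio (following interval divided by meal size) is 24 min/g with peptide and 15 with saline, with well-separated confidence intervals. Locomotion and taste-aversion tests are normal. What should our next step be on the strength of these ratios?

With a 3 g meal, your ratios correspond to intervals of 72 minutes with peptide and 45 with saline. A satiety ratio can mislead when treatment shrinks the meal and so inflates the quotient. Here the portion is fixed and the injection comes afterwards, so the difference lies in the 27 extra minutes.

The chow might not all reach the stomach, since crumbs can drop through a grid. But any spillage happens before injection, and randomisation should spread it across the groups. It would also take a loss of more than a third of the portion in one group to produce a ratio difference this large through arithmetic alone. Single housing prevents stealing, and the grids largely remove bedding and fallen faeces as alternative snacks.

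Once swallowed, the meal empties into the intestine. The peptide might slow that passage, but that would be a possible mechanism of prolonged satiety, and would not invalidate the result. Sickness or sedation could also postpone eating, though normal taste aversion and locomotion make both less likely. Handling and injection are shared by the controls.

The interval ends at the hopper. Rats tested in the light phase may sleep, but both groups face the same clock, and an 18-hour fast gives them good reason to return to food. Automated timing removes observer judgement. Because the session ends with that meal, you cannot say whether they compensate later, but your question was whether the next meal is delayed, and you measured that directly.

I would go ahead with the dose-response study, using the same fixed meal and injection timing, with saline and doses on either side of the present one. Keep the definition of meal onset fixed in advance, and report the interval in minutes as the main outcome, since dividing by a constant adds nothing. I am fairly confident that the peptide prolongs the pause after a standard meal under these conditions, and I see nothing here that calls for another preliminary experiment.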